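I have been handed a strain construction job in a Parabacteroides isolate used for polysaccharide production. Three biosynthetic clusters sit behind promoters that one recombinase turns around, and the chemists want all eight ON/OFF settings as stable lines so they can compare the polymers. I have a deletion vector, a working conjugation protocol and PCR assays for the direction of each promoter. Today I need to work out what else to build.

If I simply knock out the enzyme, I will mostly capture the commonest setting again and again. So I need just one knockout, plus a curable replicating plasmid expressing the recombinase. That should restart inversion and may flatten the natural skew enough to expose rare settings.

I know of evidence only in one Bacteroides, so I will first check by PCR that all three promoters are well mixed. Then I will grow without selection, isolate plasmid-free clones and sort them by setting. Losing the plasmid fixes each clone wherever it landed.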